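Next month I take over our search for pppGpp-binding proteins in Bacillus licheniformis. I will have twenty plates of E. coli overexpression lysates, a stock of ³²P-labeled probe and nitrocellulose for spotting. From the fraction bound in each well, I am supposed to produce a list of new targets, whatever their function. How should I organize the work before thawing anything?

Above all, I must screen all twenty plates twice, once plain and once with 100 µM unlabeled GTP. Saving competition for the hits could cost me a target that barely fails alone but scores near the top with GTP. Only one protein is known to benefit, and it might owe that to run variation instead of a cleaner background. Since GTP also eliminates many hits, I need both lists. I will take plate Z-scores above 2.5 from either and test those proteins in purified form.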